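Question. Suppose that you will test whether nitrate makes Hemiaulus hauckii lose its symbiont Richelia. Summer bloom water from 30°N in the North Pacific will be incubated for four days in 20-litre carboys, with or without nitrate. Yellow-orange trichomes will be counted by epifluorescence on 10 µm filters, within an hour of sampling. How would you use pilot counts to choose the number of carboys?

Model answer. Fading in storage is the obvious worry, but these filters are read within the hour.

The weaker point is that one visible property is trusted to reveal a whole population. Members lacking that property get recorded as missing. Blots of the enzyme PTEN have this trouble: a common antibody barely detects one oxidized form, probably because its binding site is masked, so oxidation is underestimated.

Here the property is orange fluorescence. In these blooms Richelia can glow only red, like its host's chloroplasts, and interference from the filter hides it even when nearly every host is occupied. Controls could then read close to zero, and no amount of replication would reveal a loss.

The pilot must therefore measure symbionts by shape. From each carboy, gently concentrate living cells and mount them in seawater on glass. Count hosts from many chains, crush them lightly and tease the contents apart. With optics that pass red, accept any trichome with a terminal heterocyst, the specialised end cell, whatever its colour. Use filters of known volume to count hosts. Heterocysts per litre equals hosts per litre × fraction occupied × heterocysts per occupied host. Choose the replication from the variation among carboys in the fraction occupied, since that is what nitrate is supposed to change.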